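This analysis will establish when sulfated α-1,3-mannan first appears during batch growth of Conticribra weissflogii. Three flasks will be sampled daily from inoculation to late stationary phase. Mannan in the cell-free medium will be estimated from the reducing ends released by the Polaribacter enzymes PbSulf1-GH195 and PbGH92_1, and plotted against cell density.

Direct digests could misdate the onset, because there are informal indications that these enzymes can miss mannan in raw medium, for reasons still unsettled. Each sample will therefore be concentrated and purified by anion exchange, discarding the 0.5–1.2 M NaCl wash and desalting the 1.35–2.5 M eluate. We will compare the signal gained from a small, measurable mannan addition in eluate and in buffer, and determine sensitivity from diluted standards, allowing for enrichment and losses. Days without signal will count as "not detected", with the limit, only if gains agree and sensitivity is adequate. Other blank days will remain inconclusive until re-enriched and retested.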